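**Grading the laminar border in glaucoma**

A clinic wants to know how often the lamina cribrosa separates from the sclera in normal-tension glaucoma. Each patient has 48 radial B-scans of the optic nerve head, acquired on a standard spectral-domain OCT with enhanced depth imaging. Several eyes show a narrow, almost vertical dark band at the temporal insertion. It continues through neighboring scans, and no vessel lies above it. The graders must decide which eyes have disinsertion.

Before accepting these bands, test whether they survive polarization-independent imaging. Birefringent scleral collagen alters the light's polarization, and conventional OCT detects only the component matching its reference beam. Intact tissue can therefore look dark in scan after scan, without any vessel.

Acquire a dense volume of each suspect eye on an instrument with polarization-diversity detection, with reference powers balanced between its two orthogonal channels. From the complex signals, reconstruct |E1 + E2|², which mimics conventional OCT, and |E1|² + |E2|², which is polarization-independent.

Find the original band in the first image, so that you know the slice is correct. Then inspect that slice in the second. A band that fills in is an artifact. One that persists supports disinsertion, provided shadowing is excluded. Confirm on paired en face views. Most gaps will probably persist, although the artifact's frequency is poorly known.

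If rescanning is impossible, report a suspected defect with birefringence artifact not excluded. Name the device, count marginal gaps apart from central holes, and recalculate prevalence with some marginal gaps reclassified.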